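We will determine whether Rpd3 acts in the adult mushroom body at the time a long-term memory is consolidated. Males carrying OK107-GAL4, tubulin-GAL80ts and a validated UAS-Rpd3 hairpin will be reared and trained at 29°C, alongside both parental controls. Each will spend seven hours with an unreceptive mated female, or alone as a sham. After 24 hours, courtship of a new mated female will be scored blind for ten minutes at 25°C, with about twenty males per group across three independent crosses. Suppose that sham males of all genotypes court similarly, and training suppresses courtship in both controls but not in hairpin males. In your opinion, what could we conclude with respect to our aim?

I first need to work out when the hairpin is active. GAL80ts represses GAL4 at about 18°C and fails at 29°C, so rearing at 29°C leaves the knockdown on throughout development. OK107 drives expression while the mushroom bodies are being built, and Rpd3 is a broadly acting histone deacetylase, so altered neuronal differentiation or wiring is a serious possibility. That alone could abolish memory. Normal sham courtship doesn't reassure me, because males with defective mushroom bodies can still court, and the parental controls have no developmental knockdown.

I also notice that a single test at 24 hours cannot distinguish failed consolidation from failure to learn or retrieve.

I would conclude only that Rpd3 knockdown in OK107-expressing cells, at some stage of life, impairs 24-hour courtship memory. That does not establish a role during adult consolidation. I would rear at 18°C, shift adults to 29°C about three days before training, and include unshifted siblings, checking mushroom body anatomy and immediate memory. A selective 24-hour deficit would then support an adult role in long-term memory. Placing it specifically at consolidation would need a faster, reversible manipulation, since RNAi takes days to act and wear off.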